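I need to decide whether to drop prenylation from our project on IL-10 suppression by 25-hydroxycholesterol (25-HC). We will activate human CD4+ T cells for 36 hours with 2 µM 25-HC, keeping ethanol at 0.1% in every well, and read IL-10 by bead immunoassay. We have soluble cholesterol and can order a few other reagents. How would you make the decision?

Solvent effects needn't trouble you, since ethanol is matched throughout.

The tempting shortcut is to eliminate one branch of a pathway by rescuing with the product of another. That fails if the product also reopens their shared trunk, because every branch may then be supplied again. Here cholesterol could restore IL-10 while prenyl donors were also being replenished, and you would drop prenylation without having tested it.

Soluble cholesterol does, in these cells, reverse the repression of SREBP-2 targets by 25-HC, though we don't know how. Before excluding anything upstream, run vehicle, 25-HC, cholesterol and both for each donor, and measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR.

If expression recovers, switch to atorvastatin, titrated around 5 µM, with 250 µM mevalonate as the rescue control. Ask whether prenyltransferase inhibitors mimic it, and whether farnesyl or geranylgeranyl pyrophosphate reverses it. For IL-10, expect neither. Base your decision on those direct tests, and count the cholesterol rescue against prenylation only if the four transcripts stay repressed in the rescued wells.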